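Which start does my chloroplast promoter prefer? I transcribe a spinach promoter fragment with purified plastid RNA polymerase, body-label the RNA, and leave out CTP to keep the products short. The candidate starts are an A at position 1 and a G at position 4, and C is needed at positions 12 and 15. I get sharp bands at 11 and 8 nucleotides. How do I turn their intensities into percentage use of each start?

**Best answer:** First find out how the 11-mer begins. Trace CTP or misincorporation can carry polymerase past position 12, and RNA started at 4 then stops at 15, also measuring 11 nucleotides.

Repeat the reaction with [γ-32P]GTP as the only label, without phosphatase, beside an inactive-enzyme control. Only downstream 5′ ends should light up. Multiply that lane's 11-mer/8-mer ratio by your original 8-mer's molar amount, and reassign that much RNA from the long band to position 4, allowing for each product's labeled phosphates. Until then, upstream use lies anywhere between zero and its apparent percentage.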